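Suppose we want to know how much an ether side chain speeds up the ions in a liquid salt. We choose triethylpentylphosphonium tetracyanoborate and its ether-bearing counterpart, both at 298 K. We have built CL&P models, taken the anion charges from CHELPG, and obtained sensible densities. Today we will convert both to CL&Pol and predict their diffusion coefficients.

Look at where the boron and carbons sit. They are buried, and CHELPG fits the potential outside the ion, so it may barely pin down their charges. Induced dipoles could then amplify the errors. That explanation is unproven, but the practical danger is clear: turn on polarization and these anions can aggregate, with both ions moving around four to seven times too slowly. Your sensible densities won't warn you, and even the ether trend may come out right.

So load the optimized anion's wavefunction into Multiwfn and ask for atomic dipole moment corrected Hirshfeld charges, ADCH for short. Average over equivalent atoms, keep the full charge of minus one, and put those numbers in before the Drudes. Next, scale the Lennard-Jones well depths between opposite ions only. Scale them all, and you can overshoot diffusion tenfold or more.

Finally, see whether close anion–anion contacts have grown, and hold both density and diffusion up against experiment. This recipe rests on very few liquids, so please don't conclude that ADCH always wins.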